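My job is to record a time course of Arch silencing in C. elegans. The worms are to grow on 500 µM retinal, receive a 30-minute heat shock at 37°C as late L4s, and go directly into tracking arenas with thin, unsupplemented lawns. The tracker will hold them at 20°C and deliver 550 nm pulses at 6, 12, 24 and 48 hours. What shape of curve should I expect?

My first sketch would be a rise and a slow decline, but that follows only the protein. There are two clocks starting together here: one for making it, and one for losing a partner molecule that is no longer being replaced. Activity requires both at once. If the partner is gone before much protein exists, there won't even be a small early peak, and waiting longer won't help.

Entering the arena starts the retinal clock just as heat shock starts the Arch clock. So I should expect a line near zero through all 48 hours. I could easily mistake that for a failed induction or a faulty tracker, and I would learn nothing about Arch's kinetics.

The particular timings are what decide it. Free retinal probably becomes insufficient within about 6 hours, an estimate from behaviour and not from chemical measurement. Even well-supplied Arch stops very few worms by then, and needs about 12 hours for full effect. Feeding beforehand thus gives essentially no paralysis.

I'll seed the arenas with 500 µM retinal bacteria, keep them dark between pulses, and expect about 90% to stop at 12 hours. If the later recordings need plain lawns, I'll transfer at 24 hours, when Arch is loaded and can keep working for at least another day.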